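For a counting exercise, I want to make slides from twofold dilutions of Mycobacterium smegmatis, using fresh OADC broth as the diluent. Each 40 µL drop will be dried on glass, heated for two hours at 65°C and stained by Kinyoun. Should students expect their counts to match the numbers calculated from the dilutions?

That calculation assumes that a deposited layer stays put when wetted, but liquids can overcome weak adhesion. Even a complete carbon coating can shift under a large dose of liquid salt, leaving researchers measuring droplets on the exposed support.

Your coating is dried broth, and staining will remove much of it. Expect low counts and some blank slides, which students will blame on their pipetting.

The albumin in OADC is a poor adhesive after heating, but a good one once UV-C follows. Give the heat-fixed slides 10 minutes, uncovered, at about 3.5 mW/cm², or at least four hours under a closed cabinet's germicidal lamp. UV can weaken the stain, so check before class that your highest dilutions still show clearly red rods.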